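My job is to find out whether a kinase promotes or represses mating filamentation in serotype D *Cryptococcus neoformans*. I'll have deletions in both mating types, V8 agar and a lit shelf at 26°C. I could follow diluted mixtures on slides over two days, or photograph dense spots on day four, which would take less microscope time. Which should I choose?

The spots leave four unwatched days after mixing. Anything that surges and winds down within such a gap will look weak afterwards. Manganese tracing has this problem: some mouse brain regions brighten on MRI within hours and fade by the next day, probably as the tracer clears.

My fringe photograph would be that belated scan. A cross without a repressor can filament by about 8 hours, then finish with less fringe than wild type, probably because it quits sooner. I'd get the kinase's role backwards. Since labs disagree about this, I'll check by running spots alongside.

Slides will decide it, then. I'll match cell counts, spread thinly on moist V8 films, and look at 8–9, 18 and 44 hours. Earlier onset and more filaments per microcolony in the sparse interior will indicate repression, while later and fewer will support promotion.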